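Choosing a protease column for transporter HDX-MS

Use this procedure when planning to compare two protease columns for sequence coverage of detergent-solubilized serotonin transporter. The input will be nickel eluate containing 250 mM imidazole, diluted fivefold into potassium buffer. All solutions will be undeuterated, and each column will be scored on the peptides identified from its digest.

1. Confirm the readout. Ion comparisons of deuterium uptake call for dialysis into each buffer, because imidazole-containing samples of this transporter exchange more in potassium but hardly more in sodium. These runs contain no label, so that bias cannot occur.
2. Dilute and quench identical aliquots, so that both columns receive the same input.
3. Digest, desalt and acquire fragment spectra as usual, since identification needs no uptake values.
4. Use the diluted eluate without dialysis, and choose the column with the better reproducible coverage.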